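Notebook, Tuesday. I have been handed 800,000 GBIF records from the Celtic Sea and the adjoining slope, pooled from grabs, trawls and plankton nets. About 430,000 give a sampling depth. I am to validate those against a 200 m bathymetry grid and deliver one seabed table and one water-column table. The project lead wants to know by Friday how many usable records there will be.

If I cut everything deeper than its pixel, I should budget for losing around 215,000, mainly on the shelf. Perhaps one survivor in twenty would be benthic. Grabs land right at the cutoff, so rejects could be sound, and I'll flag them without deleting.

I need a separate tally of records claiming over 500 m from inside the 500 m contour. That will probably be under 1%, and merging the tallies would obscure what each means.

Experience elsewhere varies, so I'll run both checks on a random sample before quoting anything.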